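A fit can conceal a wrongly imposed structure by shifting its adjustable values. People's memories of dot positions, for example, drift toward certain regions of a picture. A model allowed too few attracting points merges neighbouring regions and misplaces them. Any inventory of contributors decided beforehand carries this risk.

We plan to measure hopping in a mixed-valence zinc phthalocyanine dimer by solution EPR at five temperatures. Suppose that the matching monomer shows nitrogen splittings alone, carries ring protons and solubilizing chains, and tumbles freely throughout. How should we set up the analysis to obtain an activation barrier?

Listing only visible nuclei would preset our inventory, leaving the rate to shift as the attracting points do. Unresolved protons would become fixed broadening, although hopping averages them. This probably inflates rates in porphyrins, and is a suspicion for phthalocyanines, where it could distort the barrier.

Do not infer negligible protons or fast-limit exchange from a good fit with halved nitrogen couplings and unchanged widths.

1. Measure the hidden couplings by frozen-solution proton ENDOR.
2. Exchange the largest together with nitrogen, each coupling only while its site holds the spin.
3. Refit the monomer's residual width at every temperature with this model.
4. Fit the dimer's rates, then repeat the nitrogen-only analysis. Agreement would show that the protons matter little here.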